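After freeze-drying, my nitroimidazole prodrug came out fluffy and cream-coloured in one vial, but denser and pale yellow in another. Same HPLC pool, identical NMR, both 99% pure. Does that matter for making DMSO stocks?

No, with the same pool, NMR and purity, both should be fine. Differences in fill depth, freezing rate or acetonitrile content change how a cake dries, and one that partly melts or collapses ends up denser. Dense material also looks yellower because it scatters less light, and pale yellow is normal for a nitroimidazole.

Let the vials reach room temperature before opening, weigh a few milligrams, and make your usual stock, typically 10 mM in dry DMSO. The denser solid may need a little more vortexing or brief sonication. At equal concentration the two solutions should look the same. Store single-use aliquots at −20 or −80 °C, protected from light.

A collapsed cake can hold slightly more water, which HPLC purity won't show, so give it another night on the dryer if it seems tacky. Otherwise, go ahead. You'll probably find it the easier one to weigh, as it will be less prone to static.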